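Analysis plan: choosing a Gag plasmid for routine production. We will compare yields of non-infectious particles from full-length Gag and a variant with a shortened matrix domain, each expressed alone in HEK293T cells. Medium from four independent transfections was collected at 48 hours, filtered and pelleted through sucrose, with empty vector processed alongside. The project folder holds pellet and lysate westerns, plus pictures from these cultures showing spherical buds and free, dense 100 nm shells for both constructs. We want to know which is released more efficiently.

The comparison will use the pellet assay as it stands. Pellet bands can mislead when they are the only evidence that a mutant assembles, since Gag may sediment without having formed particles. Here both constructs have been seen to make proper buds and free shells in the very cultures being measured. The remaining question concerns quantity, and no further imaging is needed.

We will quantify pellets and lysates with the same antibody and detection settings, within the linear range, using empty-vector lanes to assess background. Signals will be corrected for the fraction of each sample loaded. For each transfection, relative release will be 100 × (variant pellet/lysate) / (full-length pellet/lysate).

We will report all four values with their geometric mean and a 95% confidence interval calculated on the log scale. Pelleted Gag per milliliter of medium will be reported as well, because an efficiently released construct may still yield little if it is poorly expressed. The variant will be adopted if its yield is consistently higher. Otherwise, production will use full-length Gag.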